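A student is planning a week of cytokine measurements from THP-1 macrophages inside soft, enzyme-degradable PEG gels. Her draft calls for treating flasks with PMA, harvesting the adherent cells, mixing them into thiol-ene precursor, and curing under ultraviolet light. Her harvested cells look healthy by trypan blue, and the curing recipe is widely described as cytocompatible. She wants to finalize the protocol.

Survival through encapsulation depends on a cell's state as well as on the curing recipe.

**Question 1. Why is her trypan blue result insufficient?** It describes the cells before casting. THP-1 macrophages can die after a polymerization that their monocyte precursors handle well. Sensitivity to radicals is suspected, although harvesting injury and poorly suited adhesion ligands could also matter.

**Question 2. Which change matters most?** She should reverse the order, curing the gels around untreated monocytes and then incubating them for 72 hours with 200 nM PMA in RPMI containing 10% serum. At least two washes and a change to PMA-free medium should precede stimulation.

**Question 3. How will she know it worked?** She must check directly, because the evidence is limited and not every lab sees the same outcome. She should score live and dead cells in confocal stacks on days 1, 3, and 7. She should also release cells with collagenase and measure CD11b and CD68 by flow cytometry. Their profiles should be closer to macrophages made on plastic than to untreated encapsulated cells.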